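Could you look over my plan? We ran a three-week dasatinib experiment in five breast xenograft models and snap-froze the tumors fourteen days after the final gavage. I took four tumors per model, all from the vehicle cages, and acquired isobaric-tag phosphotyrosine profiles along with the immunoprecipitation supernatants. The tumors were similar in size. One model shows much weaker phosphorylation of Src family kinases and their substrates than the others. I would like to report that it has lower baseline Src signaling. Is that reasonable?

Yes. Low phosphorylation would be ambiguous in tumors exposed to weeks of dasatinib, because suppression can outlast dosing by one to three weeks despite rapid plasma clearance. Yours all came from vehicle cages, so there was no drug exposure to leave a mark, and the fourteen-day gap needs no special handling.

Proceed with the ordinary baseline comparison. Correct loading with supernatant channel medians, express each site relative to the cohort mean, and test between models with Benjamini–Hochberg correction. If the difference holds, report lower baseline Src pathway phosphorylation in that model.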